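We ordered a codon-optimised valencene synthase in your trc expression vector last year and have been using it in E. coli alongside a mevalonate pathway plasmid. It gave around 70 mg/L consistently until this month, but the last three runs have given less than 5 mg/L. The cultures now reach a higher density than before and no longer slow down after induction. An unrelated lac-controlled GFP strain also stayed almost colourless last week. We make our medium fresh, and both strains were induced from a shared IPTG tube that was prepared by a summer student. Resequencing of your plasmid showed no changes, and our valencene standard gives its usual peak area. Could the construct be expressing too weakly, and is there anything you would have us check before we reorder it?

The shared IPTG is the likely culprit, so please hold off reordering. Weak expression from this construct would not explain the GFP failure, and denser cultures that no longer slow down suggest induction never happened.

1. Prepare 1 M IPTG (238 mg/mL in water), ideally from another bottle of powder. Filter sterilise it and store aliquots at -20 °C.
2. Split a GFP culture between fresh IPTG, old IPTG and no inducer. Fluorescence only with fresh IPTG confirms the cause within hours.
3. Repeat your valencene run with the new stock at your usual concentration.

If neither stock works, check the medium for added glucose, which represses lac promoters. If GFP recovers but valencene does not, retransform both plasmids into fresh cells, as the mevalonate plasmid may have mutated.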